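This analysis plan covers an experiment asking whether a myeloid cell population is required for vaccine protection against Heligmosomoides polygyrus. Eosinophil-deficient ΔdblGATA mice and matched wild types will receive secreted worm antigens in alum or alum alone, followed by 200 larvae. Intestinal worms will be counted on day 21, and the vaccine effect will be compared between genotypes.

The interaction test needs counts from all four groups. That requirement can fail when monocytes or macrophages are impaired: adjuvant-only C57BL/6 CCR2 knockouts are lost with intestinal bleeding 7–9 days after this challenge. Our mice lack eosinophils, a deficiency in which the four-group design works.

We will therefore fit a negative binomial model to worm counts, with terms for genotype, vaccination and their interaction. Welfare monitoring and reporting of animal numbers will be routine. All four groups will run to day 21, with the interaction and its confidence interval as the primary result.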